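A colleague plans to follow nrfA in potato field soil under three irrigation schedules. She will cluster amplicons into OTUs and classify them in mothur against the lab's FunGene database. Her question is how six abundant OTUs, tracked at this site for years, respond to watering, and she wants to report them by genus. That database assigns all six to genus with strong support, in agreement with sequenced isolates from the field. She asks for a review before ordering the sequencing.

The point worth checking in a soil nrfA plan is whether the important OTUs will receive names. Against plain FunGene lineages, many abundant ones that respond to agricultural treatments stop at Bacteria. When that happens, a database with gene-clade labels and soil clones leaves far fewer unclassified.

Here there is no such gap. All six targets already reach genus, which is the rank she needs, and the field isolates back those assignments independently of the classifier's support values. Rebuilding the references would offer her more names only for OTUs outside her question. Nor would it be a known improvement in accuracy, since that has not been established for the clade-labeled database.

She should process the reads as usual, match the new OTU representatives to her six established sequences, and compare their relative abundances across irrigation schedules. Recording the database version and bootstrap cutoff will keep the results comparable with earlier seasons. Unnamed background OTUs should stay in the totals used to calculate proportions.

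I recommend approving the plan as written, with the existing FunGene database.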